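A cell with one active and one inactive X chromosome can seem to hold extra inactive X when counted by Hi-C, a method that sequences DNA contacts. Folding possibly alters the yield of contacts within a chromosome. Counting only those between chromosomes largely removes the excess.

Brain imagers meet something similar. Smoothing that stops at anatomical borders averages less data than ordinary smoothing, so a score that punishes averaging can favour it regardless of anatomy. In both cases, a side property is mistaken for the property being measured.

**Worked case**

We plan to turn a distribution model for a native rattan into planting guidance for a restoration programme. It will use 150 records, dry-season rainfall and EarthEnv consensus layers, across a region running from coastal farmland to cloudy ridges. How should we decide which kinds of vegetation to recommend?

The guidance would depend on values with a side property of their own, and places that differ in it can look different in habitat. Cover corresponds to chromosome number, and agreement among source maps to folding or averaging. If maps conflict on the ridges, rattan growing there could seem to dislike forest, grass and crops alike. We might then send seedlings to margins when they need closed canopy.

Unlike contact reads, the merged score cannot be filtered to leave a cleaner part. Begin by listing which classes raise or lower suitability. Then map the maximum land class value in each pixel, including classes omitted from the model, and see whether suitable sites fall low in the background distribution. If they do, recommend neither edges nor the avoidance of any class until field visits or finer imagery identify the vegetation at occupied sites.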